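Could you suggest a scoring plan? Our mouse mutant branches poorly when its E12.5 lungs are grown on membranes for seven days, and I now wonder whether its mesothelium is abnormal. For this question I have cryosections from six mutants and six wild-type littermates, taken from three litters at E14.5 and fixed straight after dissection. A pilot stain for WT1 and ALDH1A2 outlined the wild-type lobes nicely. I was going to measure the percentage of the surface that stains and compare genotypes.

Your measurement suits these samples. WT1 and ALDH1A2 can stop marking the surface faithfully in lungs kept for about a week at an air-liquid interface, including wild-type ones, which makes coverage misleading there. The sections you are scoring come from lungs fixed at dissection, so you can expect a normal outline and treat reproducible departures from it as findings.

1. Choose sections at matched levels of the same lobes, with several spaced through each lung. This keeps regional differences from looking like genotype effects.

2. Stain mutants and littermates together for both markers, with a nuclear counterstain. Include a section without primary antibody to show the background. Your wild-type E14.5 sections already serve as positive controls.

3. Image everything with the same settings. Set thresholds from the controls, then have someone code the files.

4. Trace the outer surface of each lobe. Exclude folds, tears and the cut edge at the hilum by the same rules in every sample.

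5. For each marker, calculate coverage as 100 times the positive surface length divided by the assessable surface length. Because WT1 is nuclear, you may find it easier to count the percentage of surface nuclei that are positive. Decide which to use before decoding.

6. Combine the sections into one value per embryo for each marker. Compare genotypes while accounting for litter, and show the individual values along with the estimated difference and its confidence interval.

7. Inspect any unstained stretches at high magnification. A remaining layer of flat surface cells would suggest altered expression, whereas a claim of cell loss would need further structural evidence.

If the mutants consistently have lower values, report reduced mesothelial marker coverage at E14.5. Whether that change contributes to their poor branching is a question for a separate experiment.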